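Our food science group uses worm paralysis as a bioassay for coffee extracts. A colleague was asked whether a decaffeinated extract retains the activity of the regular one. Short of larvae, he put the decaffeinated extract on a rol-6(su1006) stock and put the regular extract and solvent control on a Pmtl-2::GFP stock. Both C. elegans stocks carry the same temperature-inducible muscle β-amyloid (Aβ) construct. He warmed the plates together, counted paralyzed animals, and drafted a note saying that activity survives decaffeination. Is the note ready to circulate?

The note should wait, because the decaffeinated extract was the only treatment given to Rollers. In this assay, Rollers paralyze later than worms carrying the same construct with the intestinal GFP marker. One might expect their awkward movement to make them succumb sooner, but the bias runs the other way. Even an inactive extract could look protective against his GFP solvent control.

His comparison of regular extract with solvent remains valid, since both used one stock. The decaffeination question needs a new experiment.

1. Choose either stock and use it for solvent, regular extract and decaffeinated extract. This is the essential repair. If both stocks are needed, give each all three treatments and analyze them separately.

2. Pilot the timing for each stock used. Move synchronized third-stage larvae from 16°C to 25°C and count every two hours, beginning 12 to 18 hours later. Begin near 12 hours for the GFP stock.

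3. Score three populations per treatment, totaling over 100 animals, in each of at least three runs.

4. Plot the fraction not paralyzed and find the time to 50% paralysis, T50. Within each stock and run, subtract the solvent T50 from each extract's T50. Compare these two delays to judge how much activity remains.

5. Blot for Aβ about 24 hours after warming, adding monomer and oligomer signals across the lane and normalizing to loading. An extract that lowers expression can also postpone paralysis.

He cannot rescue the original plates by deducting a Roller delay borrowed from other strains. The effect is known from only a few strains, and its cause and size are unsettled. Running his two stocks together on solvent would show him how far apart they are without any coffee.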